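A nature video is meant to occupy control volunteers while others undergo a procedure that induces feelings of detachment. Yet watching alone in dim light can itself produce detachment, possibly through passive immersion, so the procedure seems less effective than it is.

Pharmacologists may use a decayed nitric oxide donor as a blank for the fresh compound. In brain sections, however, aged S-nitrosocysteine can almost abolish receptor responses, probably through breakdown products. Both controls lack the intended active ingredient but have effects of their own, which distort anything measured against them.

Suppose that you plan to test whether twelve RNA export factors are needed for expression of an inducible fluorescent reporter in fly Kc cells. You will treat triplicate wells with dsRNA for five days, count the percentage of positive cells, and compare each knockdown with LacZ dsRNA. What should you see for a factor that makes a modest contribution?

Once again, the only baseline is an intervention.

| Test | Assumed blank | Blank's possible action |
|---|---|---|
| Detachment procedure | Video | Raises detachment |
| Fresh donor | Aged donor | Suppresses responses |
| Export factor dsRNA | LacZ dsRNA | Lowers expression |

With a neutral control, you would expect a modest fall in expression. If LacZ lowers it equally, the factor will seem dispensable, and if LacZ lowers it further, the factor will resemble a repressor.

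A non-targeting dsRNA can indeed reduce reporter expression, perhaps through a single accidental match, although how often is unknown. Before treating a tie as no effect, search both control strands for 19-nucleotide matches to fly transcripts, preferring a control with none. Then compare it with untreated cells and an unrelated control dsRNA, all induced alike. Record per-cell intensity too, since dimmed cells can still count as positive. Replace a control that alone reads low. If both are equally low, suspect dsRNA treatment generally and keep a dose-matched baseline.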